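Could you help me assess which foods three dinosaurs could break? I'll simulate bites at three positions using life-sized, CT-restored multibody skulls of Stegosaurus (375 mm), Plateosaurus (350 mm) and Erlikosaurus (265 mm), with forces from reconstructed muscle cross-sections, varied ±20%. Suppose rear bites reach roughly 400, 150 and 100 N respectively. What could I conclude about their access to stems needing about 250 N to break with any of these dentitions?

You could conclude that Stegosaurus could break those stems with a rear bite, while Plateosaurus and Erlikosaurus, at the sizes modelled, could not break them by biting alone.

With the geometry fixed, bite force scales roughly in proportion to muscle force. Your ±20% range therefore gives about 320 to 480 N for Stegosaurus, 120 to 180 N for Plateosaurus and 80 to 120 N for Erlikosaurus. The weakest Stegosaurus estimate clears 250 N by 70 N, and the strongest Plateosaurus estimate falls 70 N short. To reach the threshold, Plateosaurus would need muscles about two-thirds stronger than your central reconstruction, and Erlikosaurus would need them two and a half times as strong.

Stegosaurus does have the longest skull, so might some of its advantage simply come from size? It might, and that would matter if you were asking which skull design produces the most force for its size. But a stem breaks according to the actual force applied, whether that comes from a larger head, thicker muscles or better leverage. Life-sized models are the right ones for your question, and scaling them to a common size would remove part of what determined each animal's access to food.

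The rear bite is also the deciding position for the two weaker animals. It lies closest to the jaw joint and has the best leverage, so their middle and front bites would fall further short. Stegosaurus could break the stems wherever it retains more than about 63% of its rear force, or about 78% with the weakest muscles, which you can read from your other two positions.

Stegosaurus thus had mechanical access to a wider range of plant material, including these stems, while the other two would have been limited to biting through softer or thinner parts.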